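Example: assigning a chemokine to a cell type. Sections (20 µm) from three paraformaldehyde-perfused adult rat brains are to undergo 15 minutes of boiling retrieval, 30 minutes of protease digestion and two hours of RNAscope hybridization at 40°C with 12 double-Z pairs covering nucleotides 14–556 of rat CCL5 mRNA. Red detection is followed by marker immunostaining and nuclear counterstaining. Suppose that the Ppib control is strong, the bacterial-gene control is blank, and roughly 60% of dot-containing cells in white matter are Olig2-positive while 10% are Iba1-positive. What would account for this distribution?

The detail to notice is the double-Z design. CCL5 is best known as an immune chemokine, so finding most of its signal outside microglia might suggest that the probe is binding something else. However, the amplifier assembles stably only where two Z probes hybridize side by side, together recognising roughly 40 to 50 bases, and a visible dot generally needs about three such pairs on one molecule. An unrelated transcript would have to match several long stretches of the target, and even related chemokines are too divergent for that to be likely. Twelve pairs are fewer than the usual twenty because the message is short, but they are ample for detection.

The controls cover the other ways dots could arise. Sticking of probes or amplifiers to tissue, endogenous enzyme activity and autofluorescence would also appear with the bacterial-gene probe, which is blank. Strong Ppib shows that RNA survived the preparation and was accessible. The dots can be read as CCL5 mRNA.

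The distribution is therefore explained by oligodendrocyte-lineage cells making up most of the CCL5-expressing cells in this white matter, with Iba1-positive microglia or macrophages contributing a small share. That fits the composition of the tissue, where the oligodendrocyte lineage accounts for roughly two thirds or more of the cells and microglia for roughly a tenth or less. The remaining 30% or so are unassigned by these two markers and plausibly include astrocytes.

These percentages describe which cells make up the expressing population. Oligodendrocyte-lineage cells can dominate it through their abundance, without each one expressing more than a microglial cell does. Since Olig2 labels both precursors and mature oligodendrocytes, the assignment is to the lineage as a whole, which is the main CCL5-transcribing population in the white matter of these brains.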